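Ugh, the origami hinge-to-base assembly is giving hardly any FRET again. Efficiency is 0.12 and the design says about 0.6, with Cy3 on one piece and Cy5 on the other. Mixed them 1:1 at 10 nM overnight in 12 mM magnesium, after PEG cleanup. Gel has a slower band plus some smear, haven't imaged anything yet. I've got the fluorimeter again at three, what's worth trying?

My bet is incomplete assembly: about 20% of donors at 0.6, with the rest unpaired, would give you 0.12. Before three, scan the gel for Cy3, Cy5 and FRET if you can, ideally unstained. A faint slow band with good FRET means poor yield, while a dominant one with little FRET points to labelling or geometry.

In order of likelihood, I'd check these:

1. Joining may be too weak at 12 mM magnesium. Put aliquots at 12, 20 and 25 mM now, hold them at 35 to 37 °C, and cool before reading. Even a modest rise is encouraging after so short an incubation. Warming also helps disperse PEG clumps, which could be your smear.
2. Leftover staples may be capping the connectors or adding free Cy3 signal. Look for fluorescence near the gel front, though unlabelled connectors won't show there. The fix is another PEG round or two on each piece before mixing.
3. Cy5 may be missing or bleached. Excite it directly at about 640 nm and compare with a known amount of the oligo. Also set up a threefold excess of the Cy5 piece now. More donor quenching suggests you were short of working partner, while weak direct emission calls for fresh oligo.
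4. The pieces may be joined with the dyes too far apart. Going from about 5 to 7.5 nm is enough, so recheck the labelled ends and which way they face on the helix.

At three, excite at 520 nm and collect 550 to 750 nm, including buffer, donor-only and acceptor-only samples. Subtract donor bleed-through and direct Cy5 excitation, especially with excess acceptor. A short duplex carrying both dyes is a good positive control if you have one.

If nothing moves, cut out the slow band and look at it by negative-stain TEM or AFM before ordering anything. Run each piece alone on that gel too, since a blunt-end stacked homodimer can pass for your product.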